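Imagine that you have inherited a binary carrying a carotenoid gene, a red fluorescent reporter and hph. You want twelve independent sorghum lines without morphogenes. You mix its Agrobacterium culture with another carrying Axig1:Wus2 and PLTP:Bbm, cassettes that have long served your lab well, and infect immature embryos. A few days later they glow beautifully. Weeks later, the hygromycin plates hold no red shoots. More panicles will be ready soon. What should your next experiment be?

A quick verdict would blame low efficiency and call for three times as many embryos. You could easily end up with three times as many empty plates, because that glow established only that DNA got in.

Think about which cell you want to regenerate. It has the carotenoid gene and no Wus2, so its WUS protein must come from next door. Axig1 is a weak, auxin-inducible promoter. It earned its reputation in vectors where the regenerating cell supplied itself. To supply neighbours, switch to a vector with the strong maize PLTP promoter on Wus2 as well as Bbm. Having it on Bbm alone does not seem to be enough.

This explanation is likely, though unproven. You can test it by running otherwise identical vectors side by side.

Now size the repeat. Twelve events divided by roughly 0.10 per embryo is 120 embryos, and a twofold margin makes 240. Revise that as your first batches finish, since traits and genotypes differ.

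Put each construct in thymidine-auxotrophic LBA4404 with an accessory virulence plasmid. Bring both suspensions to OD550 0.7, with 200 µM acetosyringone and 0.005% Silwet, and combine nine volumes of trait culture with one of morphogene culture. Give embryos of 1.5–2 mm a five-minute infection, and treat controls with each culture separately. They then spend seven days co-cultivating in the dark at 24°C and seven days resting. Mature them on 20 mg/L hygromycin until shoots appear, and root those without selection.

Next, run PCR for the trait, marker and morphogenes. Up to about one plant in five will be an escape, and 30–50% of those with the trait will also have morphogenes. Throw out both kinds. Finally, compare siblings from each embryo by adaptor-ligation PCR of their T-DNA junctions, with wild type alongside to expose background bands. Only distinct insertion events count towards your twelve.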